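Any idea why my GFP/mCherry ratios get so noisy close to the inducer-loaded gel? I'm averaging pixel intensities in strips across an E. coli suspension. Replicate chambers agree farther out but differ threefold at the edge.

I'd first suspect background from the gel combined with a small denominator. Strip averages include cell-free pixels, so where cells are sparse, a little gel fluorescence or a subtraction error can swing the ratio severalfold. If your cells swim poorly and were added after the gel set, check in phase contrast for a nearly empty band at the edge, probably stagnant liquid that loading didn't displace.

Plot the two channels separately and image a chamber with loaded gel but no cells. If mCherry approaches background at the edge, or the blank glows there, subtract each channel's background as a function of distance. Then mask cells using mCherry, assuming it is your constitutive reference, and divide summed GFP by summed mCherry within the mask. Drop strips with fewer than about 30 cells.

If the edge is instead crowded and bright, check for saturated pixels and shorten the exposure. Dense cells also deplete oxygen, which delays maturation of the two proteins unequally. A fivefold more dilute suspension is a quick test and often the fix.

If mCherry is steady and only GFP varies, look at geometry and timing. The gradient is steepest near the gel, so small offsets matter most there. Measure distance from the actual gel boundary, cast gels to the same size and image at a fixed time after loading.

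A chamber with equal inducer in the gel and suspension is a useful final check, as its ratio should be flat. Exclude any edge zone where it isn't, using one cutoff for all chambers.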